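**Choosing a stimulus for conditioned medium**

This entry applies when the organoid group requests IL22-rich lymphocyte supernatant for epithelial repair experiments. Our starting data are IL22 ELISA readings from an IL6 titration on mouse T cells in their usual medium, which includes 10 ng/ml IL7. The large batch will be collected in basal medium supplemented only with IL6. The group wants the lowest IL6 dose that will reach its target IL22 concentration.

A dose read straight from the existing curve could yield a batch with far too little IL22. IL7 can strengthen a weak IL6 stimulus even when the IL7-only control is blank, and the collection medium lacks it. This synergy is not established in primary cells, so check before scaling up.

1. Wash cells into collection medium to remove carried-over IL7.
2. Test 0, 1, 10 and 50 ng/ml IL6 with and without 10 ng/ml IL7, because baseline subtraction cannot remove an interaction.
3. Include a known IL22 inducer in both arms to confirm responsiveness.
4. At the intended harvest time, measure IL22 and viable cells, since poor survival also lowers yield.
5. Calculate (both − IL7 alone) − (IL6 alone − vehicle), per well and per live cell. A repeatable excess per cell suggests that the original curve included costimulation.
6. Choose the dose from the IL7-free curve, which matches production. If the target or cell health requires IL7, specify both cytokines in the recipe and in the organoids' control medium.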